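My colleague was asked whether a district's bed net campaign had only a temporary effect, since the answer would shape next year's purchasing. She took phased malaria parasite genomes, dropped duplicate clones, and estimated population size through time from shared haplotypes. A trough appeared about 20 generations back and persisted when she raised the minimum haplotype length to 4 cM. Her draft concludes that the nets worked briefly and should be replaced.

Withhold the purchasing advice until independent records support a crash and rebound. Even accurately called segments can produce part of this trough if their ancestor lived under 1.5 generations ago. Clone removal leaves siblings, and 4 cM preserves their long segments while weakening older estimates. Return to 2 cM with hmmIBD and prune relatives at several thresholds, reaching pairs that share a quarter to half of the map. Pruning only approximates removing young segments and can inflate recent sizes. Labs report mixed results, so test it in matched simulations first.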